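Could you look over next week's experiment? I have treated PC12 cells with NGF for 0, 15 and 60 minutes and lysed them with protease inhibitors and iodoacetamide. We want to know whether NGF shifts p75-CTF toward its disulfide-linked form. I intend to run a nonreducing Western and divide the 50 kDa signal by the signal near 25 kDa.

I would change your loading buffer, because your denominator is at risk. Even after iodoacetamide, reductant-free p75-CTF can streak up the lane and lose monomer signal, probably through aggregation.

First, try spare lysate with 0%, 1% and 5% β-mercaptoethanol in well-separated lanes, since this recommendation comes from a single laboratory. Expect 1% to remove the streaking while sparing the transmembrane Cys257 bond, which standard 5% buffer may reduce. If it does, prepare the whole time course at 1%, heat every tube identically, and interpret the ratios only relative to one another.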